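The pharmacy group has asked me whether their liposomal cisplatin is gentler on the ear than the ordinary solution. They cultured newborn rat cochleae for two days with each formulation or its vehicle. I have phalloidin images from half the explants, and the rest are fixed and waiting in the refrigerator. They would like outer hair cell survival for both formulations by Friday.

Those images tell me how many bundles remain, but cisplatin can decapitate a hair cell, leaving its bundle behind without a body. A formulation that leaves more remnants would look safer than it is. In neonatal mouse tissue I would expect several percent of cells to be affected. I cannot assume that rate for rats or liposomes, so I need to measure it.

I will stain the spare explants with phalloidin and anti-myosin VIIa, then collect stacks through the cell bodies over equal lengths at matched positions. Going plane by plane, I will accept a bundle only when I can trace it to its own myosin-positive body. Orphaned bundles and bodies lacking bundles get separate tallies.

For each region, intact survival is 100 × mean treated intact count / mean vehicle intact count. I will also give the fraction of bundles that are orphaned in each group, since a narrow lead for the liposomes could come from that alone. If staining runs past Friday, I will label the interim figures "bundles remaining" and warn that they may overstate survival.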